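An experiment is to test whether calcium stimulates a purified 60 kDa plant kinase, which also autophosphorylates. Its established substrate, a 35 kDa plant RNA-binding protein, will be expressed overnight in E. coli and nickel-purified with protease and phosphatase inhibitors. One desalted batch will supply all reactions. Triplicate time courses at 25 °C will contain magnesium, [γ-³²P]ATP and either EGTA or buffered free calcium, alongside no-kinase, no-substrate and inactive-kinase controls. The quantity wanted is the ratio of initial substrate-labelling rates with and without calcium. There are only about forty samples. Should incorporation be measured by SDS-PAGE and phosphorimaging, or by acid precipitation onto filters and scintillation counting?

Acid precipitation collects both the 35 kDa substrate and the 60 kDa kinase, so a filter count would combine substrate labelling with autophosphorylation. Calcium could change either, and a rise in total counts would not tell you which had responded. The no-substrate control seems to allow subtraction, but only if the kinase labels itself equally with and without substrate. Substrate may compete with that reaction or stimulate it. Even a modest subtraction error would matter in EGTA, where the substrate rate may be small and forms the denominator of your ratio.

A gel separates these two proteins comfortably and measures each in the same reaction. Filters would be quicker, and adequate if autophosphorylation were known to be negligible, but forty samples amount to only a few gels. Establishing that the shortcut was safe would use up much of the time saved. Phosphorimaging has a wide linear range, and because you want a ratio under a common ATP specific activity, you don't need absolute counts.

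The substrate preparation raises a few possibilities, but none changes the choice. An RNA-binding protein may bring bacterial RNA through a nickel column, and desalting won't remove it. That could affect its accessibility, but one batch supplies both conditions, so the comparison remains valid for that preparation. Labelling by a contaminating bacterial enzyme would appear in the no-kinase or inactive-kinase controls, and a labelled kinase fragment near 35 kDa would appear without substrate. Small phosphatase inhibitors that could bind calcium or magnesium should be largely removed by desalting, and free calcium is buffered anyway.

Autophosphorylation might also activate the kinase during the assay and produce a lag. Your time courses will reveal that, along with any substrate depletion, and having the kinase band alongside will help you interpret the curvature.

Use SDS-PAGE and phosphorimaging, taking the ratio of the initial slopes of the 35 kDa band. Put matched calcium and EGTA time courses on the same gel and screen, so that differences in exposure cancel from the ratio.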